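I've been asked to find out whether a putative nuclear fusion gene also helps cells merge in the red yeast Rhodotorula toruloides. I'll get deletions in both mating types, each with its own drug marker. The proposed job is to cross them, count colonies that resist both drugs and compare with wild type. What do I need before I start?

I need to see the cells fuse. In Cryptococcus deneoformans JEC21 × JEC20, deleting KAR5 from both partners cuts colonies by roughly two thirds while joined cells fuse about normally, for reasons still unsettled. That may not carry over to my yeast, so I'll check. I'll tag one parent fluorescently, run wild type alongside, and score about 100 tube-joined pairs per cross for signal in both cells, starting at 24 hours. I'll call low counts a fusion defect only if that fraction drops as well.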